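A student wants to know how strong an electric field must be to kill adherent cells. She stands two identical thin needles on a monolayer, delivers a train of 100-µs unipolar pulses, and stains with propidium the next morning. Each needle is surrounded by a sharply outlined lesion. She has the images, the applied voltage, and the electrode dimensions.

**Why might these sharp borders mislead?**

Lethal trains of pulses around 100 µs or longer can coat a thin cathode with insulating bubbles, unpredictably altering the field at both needles. Overnight, dead cells detach and survivors move in. Since the field falls roughly as 1/r, a radius that shrinks by a fifth inflates the threshold by about a quarter.

**How should she repeat the experiment?**

She should pair a 1.2-mm cathode with a 0.5-mm anode, centers 2.2 mm apart, in medium containing 25 mM HEPES. She should aim for a border 0.3–1 mm from the anode and stain at 2–4 hours.

**How does she obtain and verify the threshold?**

She measures r from anode center to border, perpendicular to the line joining the needles. Simulating her electrodes, well, and liquid depth at 1 V gives e(r), the field per volt 5 µm above the bottom. The threshold for that train is the applied voltage times e(r). Results across labs are mixed, so she should watch for gas, compare staining times up to 24 hours, and confirm the value at another voltage.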